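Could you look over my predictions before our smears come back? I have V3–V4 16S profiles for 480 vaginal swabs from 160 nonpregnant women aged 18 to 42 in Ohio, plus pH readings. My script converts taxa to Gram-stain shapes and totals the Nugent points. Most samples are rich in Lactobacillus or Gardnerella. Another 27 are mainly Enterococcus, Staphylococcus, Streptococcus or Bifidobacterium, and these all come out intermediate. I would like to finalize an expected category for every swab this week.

Your script probably places the Enterococcus and Staphylococcus samples one category too high. It awards four points for absent lactobacilli and nothing for cocci, yet smears from these communities most often score 0–3. A small Lactobacillus read fraction may still leave enough visible rods to lower the score, or readers may count other Gram-positive cells as lactobacilli. Neither explanation has been tested. Base your predictions on how each subtype actually scores.

1. Match your taxon names to the VALENCIA reference and convert counts to proportions. Use its fixed centroids, since your own clusters would shift with the samples included.

2. Compare each sample p with each centroid q using the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq). Assign the best match, and inspect low or nearly tied values.

3. Keep the IV-C subtypes apart. C0 is mixed with some Prevotella, while Streptococcus dominates C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4.

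4. Enter 0–3 for C2 and C4. This is the most important change, although individual slides can score higher. Mark the remaining IV-C samples as uncertain. Keep low predictions for Lactobacillus-dominated samples and high ones for those rich in Gardnerella or BVAB1.

5. Have the smears read blind, and confirm that the laboratory uses 4–6 and 7–10 for the upper categories. Tabulate scores by subtype, counting both women and swabs, because one woman could supply several of your rare samples.

6. Re-examine disagreements, recording rods and cocci separately, before blaming either assay.

7. Treat pH as supporting evidence only. Expect more than half of C2 and C4 samples to exceed 4.5, so a raised value should not overturn the prediction.

Evidence for these rare subtypes is thin. Report the likeliest category without attaching a precise probability or a claim about health.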